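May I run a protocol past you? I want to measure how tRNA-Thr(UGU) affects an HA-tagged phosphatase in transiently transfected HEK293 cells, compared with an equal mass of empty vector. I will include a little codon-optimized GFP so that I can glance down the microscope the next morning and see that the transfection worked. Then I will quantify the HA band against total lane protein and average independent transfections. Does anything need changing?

Your protocol is fine. In transient HEK293 transfections, tRNA-Thr(UGU) does raise codon-optimized GFP, and that causes an underestimate when a target's signal is divided by GFP. You are only looking for green cells to confirm that DNA got in. No GFP value enters your calculation, so brighter cells cannot distort the phosphatase measurement.

Check the wells by eye, harvest, and compare HA per total protein with its empty-vector level across your independent transfections. Keep the GFP in the mix and go ahead.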